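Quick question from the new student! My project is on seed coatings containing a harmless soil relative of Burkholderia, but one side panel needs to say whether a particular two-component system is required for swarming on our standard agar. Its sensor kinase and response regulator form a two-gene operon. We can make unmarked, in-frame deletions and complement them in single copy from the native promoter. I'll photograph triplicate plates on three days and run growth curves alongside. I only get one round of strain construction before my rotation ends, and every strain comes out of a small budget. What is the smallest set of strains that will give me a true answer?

Your cost scales with constructions, so it helps to count what each one buys. Deleting and complementing each gene separately takes four new strains. Removing one gene or the whole operon and restoring it takes two. Since your panel asks whether the system is required, you do not need to divide the job between its parts, but you do need to choose the deletion that really switches it off.

Deleting only the kinase leaves the regulator available for phosphorylation by acetyl phosphate or another kinase. Those inputs are usually slow, but many sensors are also their regulator's main phosphatase, so without the sensor even a trickle can build an active pool. That mutant could swarm normally and mislead you. Deleting only the regulator removes the output and would usually give the right answer, though it leaves a partnerless kinase that might feed another regulator. Removing both costs the same single deletion and matches your question exactly.

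An unmarked, in-frame deletion makes effects on neighbouring genes unlikely, and restoring the operon tests both that and any stray mutation picked up during construction. Two such genes typically total only two to three kilobases, a comfortable insert, and a single copy under the native promoter avoids most dosage trouble. You can build the complementing construct while making the deletion.

Swarming varies with plate moisture, but triplicates on three days should separate a real loss from that scatter. Your growth curves will show whether a small colony simply reflects slow growth.

Use three strains: the wild-type parent, an in-frame deletion of both genes, and that deletion complemented with the whole operon in single copy. Loss of swarming with normal growth, restored by complementation, means the system is required on your agar; continued swarming means it is not. I am confident this set is sufficient.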